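Timing the loss of fluorescent cargo from the Golgi should measure a sorting factor's contribution to export. Yet cells without the factor AP-1 can empty the Golgi on schedule, because microtubule-dependent tubules carry cargo away, apparently unsorted.

Likewise, DNA synthesis in non-replicating HIV particles should report their need for the stabiliser IP6. With too little membrane-opening peptide, it continues without IP6, possibly because remaining membrane protects the core. Each assay undervalues a component when something else maintains the output.

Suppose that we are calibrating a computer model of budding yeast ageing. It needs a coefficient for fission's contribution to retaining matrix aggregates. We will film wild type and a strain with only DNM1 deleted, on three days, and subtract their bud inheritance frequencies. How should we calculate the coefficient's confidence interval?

Subtraction assumes that nothing replaces what was removed. If something does, the difference shrinks, and no interval reveals the bias. Here the counterpart of the Golgi tubules is the mitochondrial net, formed by unopposed fusion in dnm1Δ. Nets concentrate aggregates, so the coefficient could be zero or have the wrong sign.

Change the comparison before calculating. Use dnm1Δ fzo1Δ, which keeps a tubular shape, and score 150–300 cells per strain at matched starting aggregate counts. Take its difference from wild type on each day, and base the interval on those differences. Enter this as the effect of fission and fusion together. Measure dnm1Δ mgm1Δ alongside to assess residual clustering through the matrix.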